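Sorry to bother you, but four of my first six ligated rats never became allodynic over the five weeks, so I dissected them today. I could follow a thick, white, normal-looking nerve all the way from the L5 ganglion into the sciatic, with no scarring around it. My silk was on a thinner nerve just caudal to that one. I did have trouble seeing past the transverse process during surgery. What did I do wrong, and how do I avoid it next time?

You most likely ligated L6. It is the thinner nerve just caudal to L5, and an L5 tied five weeks ago should be scarred and look gray or shrunken distally. L6 contributes little to the rat sciatic, so injuring it alone often produces little plantar allodynia. It's an easy mistake when the transverse process hides L5.

Next time, use the iliac crest to locate the L6 transverse process, clear off the muscle, and remove enough bone with fine rongeurs to see two nerves beneath it. L4 lies more lateral and usually deeper, with L5 medial to it, and they converge distally. L6 is farther caudal and medial, tucked under the sacrum. Only tie once you have seen both L4 and L5. Pass 6-0 silk around L5 with a small glass hook and tie tightly, without touching or stretching L4. A dragging paw afterward suggests L4 damage.

Practice on two or three cadavers first, then dissect to check each ligature, counting vertebrae from the sacrum. Check your two responders as well, if available, since silk on L5 in those would all but settle it. Make that tracing routine at every necropsy, blind to the behavior. With correct placement, allodynia should appear within a week, so investigate any rat still unchanged at two weeks.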